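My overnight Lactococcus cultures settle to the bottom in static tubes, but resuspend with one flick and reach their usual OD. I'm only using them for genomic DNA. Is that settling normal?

Yes, that's normal. Lactococcus is nonmotile and grows in pairs and short chains, so it sinks in a static tube, often leaving nearly clear broth by morning. A loose sediment that disperses with one flick and gives the usual OD is just what a healthy overnight looks like, and it won't affect your DNA.

Resuspend, pellet 1 to 2 mL and carry on with your usual Gram-positive prep. If yields are ever low, look at lysis first: 20 mg/mL lysozyme for 30 to 60 minutes at 37 °C, before detergent and proteinase K, is usually enough.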